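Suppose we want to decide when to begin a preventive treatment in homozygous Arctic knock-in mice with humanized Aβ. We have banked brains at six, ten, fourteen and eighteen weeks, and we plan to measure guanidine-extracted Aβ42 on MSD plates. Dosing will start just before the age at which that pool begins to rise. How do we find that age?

Start with 4G8 detection, and check it against 6E10 by diluting a pool of your youngest extracts. Use whichever stays quantifiable longest, with sound linearity and recovery, because an insensitive assay hides the early rise and makes you dose late. You may object that Arctic sits in the 4G8 epitope. It does, but affinity is only part of sensitivity, and the sparse evidence for young brain points toward 4G8. Let the mutation make you cautious about absolute amounts, and locate the rise from fold changes across ages.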